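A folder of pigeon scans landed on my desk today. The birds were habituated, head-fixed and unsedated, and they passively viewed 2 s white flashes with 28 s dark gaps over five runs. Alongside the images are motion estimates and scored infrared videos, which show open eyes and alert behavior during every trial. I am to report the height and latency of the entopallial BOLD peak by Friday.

Long dark gaps and no task make me wonder whether the birds stayed awake. Pigeons at ease in a scanner tend to shut their eyes and sleep, which should pull the mean response down and can leave too little data after exclusions. If that had happened, I would ask for new sessions with approved overnight water restriction and a small drink during each flash.

The videos settle it, though. These birds were alert with their eyes open on every trial, so I have no sleepy trials to remove. Rescanning with water would only add reward and jaw activity to a visual measurement.

I will do the ordinary analysis. After masking the eyes and correcting motion, I will pick responsive entopallial voxels from the first run alone. I will detrend their signal in runs two to five, scale each trial to its preceding 2 s, and fit the mean with a double-gamma function convolved with the flash duration. Then I can report each bird's peak height and latency as responses to passive viewing.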